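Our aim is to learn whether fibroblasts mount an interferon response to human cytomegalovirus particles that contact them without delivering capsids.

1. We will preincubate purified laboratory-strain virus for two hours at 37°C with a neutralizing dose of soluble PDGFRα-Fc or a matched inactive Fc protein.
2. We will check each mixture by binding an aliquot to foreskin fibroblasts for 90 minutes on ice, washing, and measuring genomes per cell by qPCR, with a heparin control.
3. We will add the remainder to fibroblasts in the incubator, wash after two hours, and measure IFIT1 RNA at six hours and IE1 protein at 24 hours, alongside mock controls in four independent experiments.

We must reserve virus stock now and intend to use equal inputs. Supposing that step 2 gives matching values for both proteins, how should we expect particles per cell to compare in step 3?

On ice, both mixtures can attach but neither can enter, so step 2 compares them under conditions that hide the main effect of PDGFRα-Fc. Matching values, with binding reduced by heparin, would persuade me that the decoy leaves initial attachment to heparan sulfate intact. They would also argue against a large loss of virus during preincubation. The inactive protein should account for effects of the Fc portion itself.

In the incubator, I expect the two arms to diverge. Control particles can engage cellular PDGFRα and fuse or be taken up, after which their genomes cannot be washed away. Particles coated with the decoy are more likely to stay on the surface, where they can detach during the two hours or be lost in the wash. Entry therefore keeps turning reversible binding into permanent capture in the control arm. Some neutralized particles may still be endocytosed, which would narrow the gap, although they may then be degraded.

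Could anything push the other way? A dimeric decoy might crosslink virions into clumps that settle more readily, but the matching cold values make a large effect less likely. Viral DNA replication should not inflate the control within six hours, so I can set that aside.

I therefore expect fewer particles per cell with PDGFRα-Fc after the wash, and possibly fewer still by six hours. I am moderately confident of the direction, but cannot predict whether the gap will be slight or severalfold. It matters because weak IFIT1 induction could then mean either that capsid delivery is needed or that the cells simply retained less virus. Absent IE1 would confirm that infection was blocked without distinguishing those readings. Strong induction despite fewer particles would be easier to interpret.

I would not reserve stock on the assumption that equal inputs give equal exposure. Reserve enough for the neutralized arm at one, three and nine times the control input, keeping the decoy in neutralizing excess and confirming that IE1 stays absent. Add parallel wells under the actual step 3 conditions for genome qPCR after the wash and at six hours, and compare IFIT1 where the genomes per cell match.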